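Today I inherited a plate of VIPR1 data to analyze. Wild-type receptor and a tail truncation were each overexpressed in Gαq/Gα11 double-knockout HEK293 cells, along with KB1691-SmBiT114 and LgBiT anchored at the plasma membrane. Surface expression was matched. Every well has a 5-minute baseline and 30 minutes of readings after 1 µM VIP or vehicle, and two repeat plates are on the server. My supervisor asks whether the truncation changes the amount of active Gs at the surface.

Most people would start by normalizing to baseline, subtracting vehicle and comparing the curves as Gs activity. That is the right approach for these plates.

I would hesitate if the cells had Gq/11, because VIPR1 activates it at the plasma membrane and KB1691 picks up a brief, early signal that depends on it. Such cells need 1 µM YM-254890 for 30 minutes beforehand and throughout the read. Ours lack both Gαq and Gα11, so the source of that extra signal is gone and an inhibitor run would add nothing.

I will divide each well's readings, L, by its own baseline mean, L₀, and calculate ΔLum = mean(L/L₀, VIP) − mean(L/L₀, vehicle) for each construct. After overlaying the time courses to look for changes in shape, I will integrate both over the same 30 minutes and compare the areas, treating each independent transfection as a replicate. The early readings stay in, and I can report the result as a comparison of GTP-bound Gαs at the surface.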